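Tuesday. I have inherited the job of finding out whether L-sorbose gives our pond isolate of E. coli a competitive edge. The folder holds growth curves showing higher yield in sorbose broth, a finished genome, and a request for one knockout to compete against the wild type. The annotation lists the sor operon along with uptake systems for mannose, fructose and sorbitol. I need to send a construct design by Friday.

Those other uptake systems catch my eye. They are phosphotransferase systems, like the sorbose importer, and their specificities can overlap. If I remove sorAM, something else might feed the intact enzymes, and a tied competition would tell me little.

I want the first dedicated enzyme without an understudy. SorD has one in the sorbitol pathway, but the earlier reductase, SorE, appears to have none. I'll remove sorE in frame.

Nobody has tested this isolate, so I'll give washed cells three days on sorbose alone, including wild-type and carbon-free tubes. I also need normal glucose growth and rescue by complementation.

Could my block hurt the cells? Sugar phosphate might pile up behind it. For both strains I'll divide broth curve area with sorbose by area without. A mutant ratio reproducibly above one would suggest leakage. Below one, I'll look for a gentler dose that still benefits wild type.

Only then will I compete them, with and without sorbose. If sensitivity won't go away, my report must say that the gap includes it.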